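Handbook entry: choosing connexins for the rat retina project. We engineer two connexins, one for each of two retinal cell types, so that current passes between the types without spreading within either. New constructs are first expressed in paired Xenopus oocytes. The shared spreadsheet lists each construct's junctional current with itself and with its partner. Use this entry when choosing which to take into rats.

1. Keep constructs that self-couple in oocytes, because they may show no detectable self-coupling in mammalian cells. The evidence is one variant and the cause is unknown, so test each.
2. Co-plate HEK293FT populations expressing green or far-red fusions. Docking transfers label, so score 100 × dual-labelled cells / transfected cells, excluding doublets.
3. Run about six replicates against self, partner, Cx36 and Cx43. Include incompatible pairs to define background, and check membrane localization, since failed trafficking mimics selectivity.
4. Patch about ten pairs per condition in Cx43/Cx45 knockout cells, since native coupling masks leaks. Hold at −45 mV and step one cell from −160 to +70 mV. Compare current at the largest voltage difference with untransfected pairs by multiplicity-corrected rank-sum tests.
5. Let these results decide, because rats are mammals. Advance partners that couple while both self-pairings stay at background, with uncertainty excluding meaningful leakage. Redesign if unwanted coupling persists.
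6. Compare rats carrying each variant in both cell types with untreated and intended-pair rats. Record neighbouring cells directly if weak coupling matters. Coassembly with native Cx36 remains untested.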